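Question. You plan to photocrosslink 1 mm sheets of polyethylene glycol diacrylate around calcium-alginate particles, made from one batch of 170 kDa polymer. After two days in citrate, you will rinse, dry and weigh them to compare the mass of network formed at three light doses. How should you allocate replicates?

Model answer. Variation between alginate lots is no worry, because one batch supplies every sheet.

The weighing, though, assumes complete exchange between an enclosed space and its surroundings. Barriers hinder exchange, most strongly where they are tightest. In living kidneys, dye injected under the capsule barely labels the collecting ducts, probably through poor access, so their cells seem unresponsive.

Here the movement is outward. Retained alginate would be weighed as network, perhaps most at the highest dose, and replication cannot remove that bias.

Long alginate can remain in crosslinked gelatin methacryloyl after citrate treatment, probably held by the mesh. Reports conflict, and for this polymer it is only a suspicion. First stir 20 mg/mL alginate at 80 °C for three days, aiming for about 16 kDa. Using fluorescent labels, compare heated and unheated material at each dose. Allocate independent castings equally among doses only once the sheet centres lose their signal.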